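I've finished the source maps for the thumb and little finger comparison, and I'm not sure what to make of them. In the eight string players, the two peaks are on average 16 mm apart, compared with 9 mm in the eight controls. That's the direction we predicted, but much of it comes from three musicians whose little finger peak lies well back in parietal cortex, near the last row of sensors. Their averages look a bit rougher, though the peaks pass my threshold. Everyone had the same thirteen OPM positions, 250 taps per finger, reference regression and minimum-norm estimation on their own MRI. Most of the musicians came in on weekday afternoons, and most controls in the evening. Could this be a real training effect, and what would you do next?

It could be, but I'd bet on mislocalisation in those three. Noisy minimum-norm peaks can drift towards the array's edge, and afternoon interference is confounded with musicianship.

- Compare baseline and reference noise by session time, then localise odd and even trials separately in everyone. Peaks that jump by anything like your 7 mm effect are unreliable.
- Try first-order homogeneous field correction after regression, projecting the lead fields too. It shrinks responses but can shrink interference more. Keep it for everyone if signal-to-noise ratio improves and peaks are anatomically plausible.
- Check coregistration and whether both field lobes are covered, then refit with each session's noise covariance. Apply one reliability criterion blind to group, and report results with and without exclusions.
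- Rescan the three in the evening, alongside some controls, with coverage extended backwards and about 500 taps per finger.

If the wider separation repeats with peaks in the postcentral gyrus, it is worth pursuing, though it would not prove that training caused it.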